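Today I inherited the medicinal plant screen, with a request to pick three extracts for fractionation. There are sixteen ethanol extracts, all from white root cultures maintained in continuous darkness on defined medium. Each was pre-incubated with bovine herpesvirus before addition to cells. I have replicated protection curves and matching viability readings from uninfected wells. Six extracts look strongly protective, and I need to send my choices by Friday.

Do I need to allow for pheophorbide A? That concern arises with green tissue, where chlorophyll breakdown can leave enough to explain protection against an enveloped virus. Even there, labs disagree, and I would check by testing the pure pigment in our assay. These roots are white and were grown without light, so there is no meaningful chlorophyll source and no reason for that extra work. I will rank the six as usual by potency at non-toxic doses, confirm that protection rises with dose, and send off the best three.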